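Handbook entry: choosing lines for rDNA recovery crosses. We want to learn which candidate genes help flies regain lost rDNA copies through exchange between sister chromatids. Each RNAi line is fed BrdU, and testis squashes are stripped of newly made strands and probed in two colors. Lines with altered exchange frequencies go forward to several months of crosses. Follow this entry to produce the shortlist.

1. **Fix every line in 13% acetic acid/4% formaldehyde for 4–5 minutes.** Combine glacial acetic acid, 16% formaldehyde and water at 130, 250 and 620 µL, respectively. The shortlist depends most on this step. Equally brief exposure to the standard 45% acid can cause BrdU-independent hybridization, probably through breaks that admit exonuclease III to either strand.
2. Remake any slides fixed in 45% acid. Misplaced signal may add apparent exchanges or cover real ones, so you cannot assume it cancels between lines.
3. Carry unlabeled testes through the whole procedure with each batch. They should have practically no signal, which shows that probe binding requires BrdU.
4. If they fluoresce, hold the batch and titrate the acid downward until they are dark and chromosomes remain legible. Our concentration is supported by practical use, without formal optimization.
5. Confirm that the two colors lie on opposite sisters in labeled, unexchanged chromosomes, since scoring assumes this pattern.
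6. Rank lines using only batches that pass. Otherwise, months of crosses could be spent pursuing a fixation artifact.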